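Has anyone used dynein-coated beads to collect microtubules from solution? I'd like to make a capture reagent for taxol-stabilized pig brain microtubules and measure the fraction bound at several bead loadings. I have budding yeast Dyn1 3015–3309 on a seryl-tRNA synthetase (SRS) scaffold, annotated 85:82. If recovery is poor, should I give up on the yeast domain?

You would be judging the domain by its weak-binding form. Despite the annotation, 3015–3309 has the 89:82 stalk register, and true 85:82 is four residues shorter. Grafting Dyn1 3097–3220 directly between 23 outgoing and 29 return residues of SRS's own coiled coil, with its globular body retained, gives about ninefold tighter microtubule binding. That figure describes the fusion's affinity, so measure bead recovery separately. If you need the native stalk, use 3019–3309 cross-linked through K3077C/A3250C and omit reducing agents. Otherwise, coat your beads with the graft.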